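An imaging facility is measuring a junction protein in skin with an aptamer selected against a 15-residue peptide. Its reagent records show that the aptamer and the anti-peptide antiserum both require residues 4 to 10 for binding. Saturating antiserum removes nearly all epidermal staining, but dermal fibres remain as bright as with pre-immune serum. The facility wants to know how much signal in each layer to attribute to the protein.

Each region's brightness is the sum of target binding, other binding and background. With pre-immune serum, this gives I₀ = T + N + B. With antiserum, it gives I₁ = uT + N + B, where u is the share of the aptamer's target sites still available.

Subtraction yields I₀ − I₁ = (1 − u)T. This would underestimate the target if the antibodies bound one part of the peptide and the aptamer another, because u could then stay near one even at saturation. Here both need the same seven residues, and the epidermis shows that they compete in tissue. Thus u is near zero, and the conventional estimate, T ≈ I₀ − I₁, applies without a separate test for simultaneous binding.

Measure matched regions in adjacent sections at identical, unsaturated camera settings. Subtract the blocked mean from the pre-immune mean for each layer, and summarise across independent specimens. Attribute the lost epidermal signal to the protein, and exclude the dermal fibres as probable off-target binding or autofluorescence. A section without aptamer distinguishes those two.

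The derivation assumes that the serum leaves N unchanged. Knockout skin would test that assumption.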